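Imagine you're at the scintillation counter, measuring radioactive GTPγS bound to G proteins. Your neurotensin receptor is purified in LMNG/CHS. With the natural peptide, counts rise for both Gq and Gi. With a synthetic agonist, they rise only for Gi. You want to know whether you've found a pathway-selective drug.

Put that receptor into lipid, such as bicelles, and repeat the whole comparison, judging both agonists against a ligand-free baseline in that lipid. Why? Detergent can knock out one response to one ligand and leave everything else working, so those good Gi counts can't reassure you. If Gq activation returns, its loss depended on the environment. If it stays missing in lipid, and then in cells, you have a case for selectivity. We have little evidence on how common this is, so test your own receptor before you label the drug.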